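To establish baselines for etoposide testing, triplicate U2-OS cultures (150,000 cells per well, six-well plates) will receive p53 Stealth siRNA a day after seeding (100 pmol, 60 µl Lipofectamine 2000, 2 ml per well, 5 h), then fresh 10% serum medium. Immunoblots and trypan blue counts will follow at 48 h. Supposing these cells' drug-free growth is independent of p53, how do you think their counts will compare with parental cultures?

If growth doesn't depend on p53, the knockdown itself should leave the counts unchanged. However, the parental cultures also differ in never being transfected, so the delivery conditions matter.

The siRNA works out at 50 nM, an ordinary dose at which off-target growth effects are possible but usually modest. The lipid is the larger concern. A six-well transfection normally uses about 5 µl of Lipofectamine 2000, so 60 µl is roughly twelve times the usual amount. At 30 µl/ml, with so little RNA to complex it, the excess cationic lipid is likely to damage membranes and cause rounding, detachment and death. Five hours is long enough for that injury, and the survivors are unlikely to catch up by 48 hours. Their immunoblot could still show a convincing knockdown, and trypan blue viability could look reasonable if dead cells have been washed away.

I would therefore expect substantially fewer viable cells than in the parental wells, because of transfection toxicity, which would also distort your etoposide baseline. Check whether 60 µl was meant to be 6 µl, titrate around 3–6 µl per well, and compare against non-targeting siRNA delivered identically, with lipid-only and untreated wells alongside.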